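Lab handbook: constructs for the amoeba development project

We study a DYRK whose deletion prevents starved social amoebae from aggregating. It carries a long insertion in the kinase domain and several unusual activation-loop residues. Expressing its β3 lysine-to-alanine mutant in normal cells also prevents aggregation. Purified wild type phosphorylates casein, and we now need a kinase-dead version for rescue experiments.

1. Make activation-loop tyrosine-to-phenylalanine, atypical loop-residue and catalytic-aspartate mutants too, because a divergent DYRK can stay about half active without its lysine. Evidence is sparse, so check ours directly.
2. Assay every mutant beside wild type and a mock purification, matching enzyme amounts and staying in the linear range, so that signals are comparable.
3. Compute 100 × (mutant − mock) / (wild type − mock) to discount background, and pick a well-behaved mutant near zero.
4. Disregard aggregation when picking, because half-active mutants can interfere strongly while inactive ones do nothing.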